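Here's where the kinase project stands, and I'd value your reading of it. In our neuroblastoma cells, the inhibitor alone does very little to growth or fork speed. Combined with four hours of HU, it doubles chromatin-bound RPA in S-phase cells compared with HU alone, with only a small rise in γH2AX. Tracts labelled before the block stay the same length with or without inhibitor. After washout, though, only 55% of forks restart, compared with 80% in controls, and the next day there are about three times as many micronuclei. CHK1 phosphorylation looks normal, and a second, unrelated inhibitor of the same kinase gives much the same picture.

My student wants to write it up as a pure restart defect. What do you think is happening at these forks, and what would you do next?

The restart defect looks real, but I wouldn't call it pure, because the doubled RPA shows that something is already wrong during the block, and unchanged tracts don't exclude degradation. My best bet is that stalled forks accumulate excess single-stranded DNA and then restart poorly, leaving under-replicated regions that become micronuclei. The small γH2AX rise argues against widespread breakage during HU, and normal CHK1 phosphorylation against a general ATR failure.

I would consider three sources for that RPA, in this order.

1. The helicase may be running further ahead of the polymerases, exposing parental DNA without shortening your tracts. Label with 10 µM BrdU for 24 hours, chase briefly, treat and stain without denaturation. Compare this with a 20-minute pulse just before HU, which reports exposed nascent DNA. A rise in only the parental signal fits uncoupling, though gaps and extra forks can also produce it.

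2. There may be resection that conventional fibres miss, since gap widening or loss of just one nascent strand can leave tract length intact. Repeat the HU fibres with and without inhibitor, permeabilising the cells and digesting single-stranded DNA with S1 nuclease (20 U/ml, 30 minutes, 37°C) before spreading. Include buffer-only and unstalled controls. Inhibitor-dependent shortening that appears only with S1 and is rescued by 50 µM mirin supports hidden MRE11 resection. S1 also cuts gaps, so look for a nascent BrdU signal, which would suggest processed reversed forks. Test whether mirin or depletion of EXO1 or DNA2 lowers RPA, remembering that DNA2 also supports normal restart.

3. Extra origins may be firing, giving more stalled forks with the same RPA at each. Count second-label-only tracts on your existing restart slides, then see whether a CDC7 inhibitor during HU normalises RPA and restart.

The first experiment, though, is timing, with the S1 fibres run alongside. Give the inhibitor only during HU, only after washout, or throughout, confirming with a substrate blot that kinase activity returns on removal. If treatment after washout reproduces the defect, your student has evidence for a direct role in restart. If treatment during HU is enough, the failure probably follows from what happened during the stall. Score restart at 20, 40 and 60 minutes to distinguish delay from permanent arrest, and add a neutral comet assay after release, when breaks may first appear.

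For now, I would write that kinase inhibition increases RPA loading and impairs restart without detectable nascent tract shortening in undigested fibres.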